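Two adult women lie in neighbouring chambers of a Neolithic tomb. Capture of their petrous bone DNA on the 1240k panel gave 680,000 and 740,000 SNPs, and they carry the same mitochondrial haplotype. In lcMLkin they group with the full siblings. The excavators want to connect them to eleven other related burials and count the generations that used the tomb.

What to check follows from how chromosomes are inherited. A daughter receives one copy of every autosome from her mother, so k0, the fraction with no copy identical by descent (IBD), is zero. Sisters match on each parental side with probability one half, so they share zero, one and two copies over about 25%, 50% and 25% of the genome.

Estimated k0, however, can run high enough to put mother and daughter among siblings, even at this coverage. The frequency and cause are not established, although genotype errors can imitate unshared DNA. Because crossovers are few, truly unshared DNA comes in long blocks. Look for those before assigning generations.

1. Draw one allele per woman at each SNP, and let b be the mismatch rate of unrelated pairs from the tomb. With one copy shared, both draws hit it a quarter of the time, giving 0.75b. With two shared, they hit the same copy half the time, giving 0.5b.

2. Both relationships therefore average 0.75b, so plot mismatches divided by overlapping SNPs along each chromosome. Mother and daughter stay near 0.75b, whereas sisters move among all three levels.

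3. Those levels are 0.25b apart. Widen 1 Mb windows until sqrt(p(1−p)/n), for rate p and n SNPs, is well below that gap. Compare secure pairs of both types at similar coverage.

4. Unshared blocks also interrupt IBD segments. Since both women exceed 500,000 SNPs, impute each separately with GLIMPSE, run ancIBD, and plot count against summed length of segments over 12 cM for all pairs. Mother and daughter share almost everything in a few long pieces, and sisters about three quarters in more.

5. Let agreeing checks overrule k0. With conflicting or sparse data, report an unresolved first-degree relationship.

6. Sisters occupy one generation. Otherwise, identify the daughter by her kinship to both parental families, or leave the direction open, since adult ages cannot settle it. Test the tree against every other pair, and inspect runs of homozygosity, because this derivation assumes no close inbreeding.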